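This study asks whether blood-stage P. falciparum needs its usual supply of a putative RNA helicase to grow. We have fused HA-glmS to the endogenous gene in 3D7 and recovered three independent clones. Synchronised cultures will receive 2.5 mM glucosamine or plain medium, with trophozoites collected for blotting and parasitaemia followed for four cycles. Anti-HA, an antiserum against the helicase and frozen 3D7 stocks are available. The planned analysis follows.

Unmodified 3D7 will be the reference, because insertion alone may shift expression. Parent and clones will each be grown with and without glucosamine in three stage-matched biological replicates. We will quantify loading-normalised helicase with the antiserum, since 3D7 lacks HA.

We will report B (untreated clone / untreated parent), r (treated clone / untreated clone) and the fraction of wild type remaining, W = B × r, with confidence intervals. Growth will be compared across all four arms. If W is near one, normal growth will be considered uninformative about helicase requirement, however much the HA band fades.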